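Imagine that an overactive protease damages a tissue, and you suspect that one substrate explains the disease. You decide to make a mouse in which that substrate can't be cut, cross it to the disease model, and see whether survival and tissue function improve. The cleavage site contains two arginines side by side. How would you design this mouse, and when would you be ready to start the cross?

Most of you would replace both arginines with alanine, so that the protease has no neighbor to use. Do that at the matriptase site of mouse EpCAM and you get a badly leaking gut and death at two to three weeks, much as if you had deleted the gene. Yet the protein is normal in amount and location, and the human version dimerizes in transfected cells. The routine checks miss the defect.

Change just Arg80 to glutamine or leucine, and you avoid that early collapse while removing most of the excess cleavage. The mice still have colonic damage and a milder leak, and they live two to three months. We don't yet know how safe double substitutions are in other substrates, so test your own allele as follows.

Begin with a single substitution at P1, the residue just before the cut. Express it with the protease and blot alongside wild type. If it is still easily cut, try a conservative change next door and start the tests again.

Next comes the crucial comparison. Put your first homozygotes beside wild-type littermates, substrate knockouts and protease knockouts, and assess survival, histology and tissue function. Your measurements must tell the two knockouts apart. Looking like the protease knockout is a good sign, though it falls short of proving a shared mechanism.

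Then measure cleavage in tissue, because complete resistance in culture can be partial in the animal. Keep the protease knockout in the rescue design too, since removing the enzyme can extend survival when protecting one substrate does not.

Why are two alanines so harmful to EpCAM? Nobody knows for certain. Perhaps they more thoroughly block a cut that EpCAM needs, or perhaps gaining alanine or losing Arg81 slightly deforms the loop. Both possibilities favor the same choice. Make the single mutant, and discard any allele resembling the substrate knockout before you start the cross.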